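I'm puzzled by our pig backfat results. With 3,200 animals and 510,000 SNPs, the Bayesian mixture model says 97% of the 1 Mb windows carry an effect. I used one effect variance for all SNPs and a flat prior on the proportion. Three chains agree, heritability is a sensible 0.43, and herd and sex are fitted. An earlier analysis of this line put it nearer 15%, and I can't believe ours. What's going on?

Most likely the 97% is inflated by having far more SNPs than animals. With a single effect variance, nearly every window can enter with tiny effects, probably by fitting noise. Chains can agree and heritability can be right while that count is misleading.

Thin to about 50,000 evenly spaced SNPs, since the true proportion doesn't depend on marker density. Refit with inclusion indicators on whole windows, about ten SNPs expected per active window, and chains starting at 0.04 and 0.4. Keep the single variance, because window-specific variances can mimic exclusion and leave the proportion near its start. Then fix the proportion at that estimate for the full panel, expecting two SNPs per active window and rescaling the variance prior. Repeat at its credible limits.

Thinning may not suffice, so simulate phenotypes on your genotypes with 15% of windows causal. If you can't recover that, thin further or report only variance shares.

For those, calculate each window's share of genetic variance per iteration. Report how many windows explain 50% and 80%, and each window's probability of exceeding 0.5%. BayesR, using variance classes of 0, 0.0001, 0.001 and 0.01 times the genetic variance, helps separate large loci from the polygenic background.

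If your model selects only individual SNPs, check the counting first. At roughly 200 SNPs per Mb, a scattered inclusion rate of just 1.7% lights up 97% of windows. Calculate 1 - (1 - p)^200 using your posterior SNP inclusion proportion, p. A result near 0.97 supports this explanation, and a flat prior on p favours it. Check the earlier analysis's definition too, since that alone could explain the gap.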